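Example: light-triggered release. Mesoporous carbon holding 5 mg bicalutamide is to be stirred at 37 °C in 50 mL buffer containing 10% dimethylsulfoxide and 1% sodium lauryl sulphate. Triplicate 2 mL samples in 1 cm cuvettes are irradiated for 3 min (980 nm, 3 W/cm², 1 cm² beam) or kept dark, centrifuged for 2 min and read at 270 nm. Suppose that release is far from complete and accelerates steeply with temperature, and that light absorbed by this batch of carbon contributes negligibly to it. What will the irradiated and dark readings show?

Even with the carbon's absorption set aside, the buffer can take up the light. Water has an absorption band near 980 nm, with a coefficient of roughly 0.45 per cm, so a 1 cm path absorbs about a third of the beam.

Your laser delivers 540 J in three minutes, of which up to roughly 200 J goes into the water. Two millilitres needs about 8.4 J per degree, giving a rise of around 24 °C before losses. Allowing for the cuvette, cooling and some shading by particles, I would roughly estimate 10–20 °C. With steeply temperature-dependent release and plenty of drug still loaded, a few degrees would matter. Bicalutamide itself absorbs negligibly at this wavelength.

Cooling during centrifugation could allow some readsorption, but two minutes is unlikely to undo the release, particularly with surfactant holding the drug in solution.

The irradiated samples should therefore read higher at 270 nm than the dark ones. The extra release will be real, but caused by heating the water, so it will not demonstrate triggering by the carbon. Measure the temperature in irradiated particle-free buffer and in the suspension, then take a dark sample through the same temperature course. It should reproduce the increase. Using 808 nm, where water absorbs far less, would better isolate any carbon contribution.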